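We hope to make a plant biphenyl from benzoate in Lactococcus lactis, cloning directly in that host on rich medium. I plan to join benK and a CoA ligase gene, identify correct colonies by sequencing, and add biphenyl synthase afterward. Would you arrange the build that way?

Colonies arise only from cells that tolerate their plasmid. In E. coli on rich medium without added benzoate, your first two genes clone singly but not together, unless benzoyl-CoA consumers accompany them. Biphenyl synthase appears to qualify. Whether Lactococcus behaves similarly isn't established, so assemble versions with and without the synthase, matching vector, competent cells and uninduced medium, and compare the fractions that sequence correctly. Confirm uptake and activation in the clones you keep. Treat the synthase-containing plasmid as your default from day one.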